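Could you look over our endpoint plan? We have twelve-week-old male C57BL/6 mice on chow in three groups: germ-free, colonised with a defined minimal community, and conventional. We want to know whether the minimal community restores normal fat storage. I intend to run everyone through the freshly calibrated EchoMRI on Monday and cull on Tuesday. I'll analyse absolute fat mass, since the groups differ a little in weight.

Make Tuesday's dissection your primary measurement. Your groups will carry caeca of roughly 3, 1.5 and 0.5 g, against only 2–4 g of body fat. Even a calibrated scanner can read enlarged caecal contents as fat, accounting for anything from a sliver to nearly half of a germ-free value. Absolute grams are therefore unreliable, however you adjust body weight.

1. Keep Monday's scan for lean mass.
2. Weigh each mouse at the cull, then take out and weigh the full caecum yourself.
3. Pass the coded carcass to a blinded colleague to weigh interscapular brown, inguinal and visceral fat, using agreed landmarks.
4. Model each depot in grams on group plus lean mass. Total body mass is a poor covariate because it includes the caecum.

Don't substitute a second scan with the caecum out, as that can push conventional fat readings upwards.

The error's size is only roughly known, from one laboratory. Plot your scan values against summed depots to see whether germ-free mice sit higher or scatter more widely.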